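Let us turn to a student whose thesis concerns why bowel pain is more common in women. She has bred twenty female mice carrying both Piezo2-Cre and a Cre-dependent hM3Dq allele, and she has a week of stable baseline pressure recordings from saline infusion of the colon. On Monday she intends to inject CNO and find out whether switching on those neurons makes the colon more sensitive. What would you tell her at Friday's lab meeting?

Tell her to cancel Monday. In these females, doses that males tolerate cause dyspnea or death, and neither smaller doses nor intrathecal injection has offered a usable window. She must confine the receptor to colonic afferents. That means starting with Piezo2-Cre mice without the hM3Dq allele, injecting a retrograde, Cre-dependent hM3Dq virus into the colon wall, and waiting two months before giving 2 mg/kg CNO intraperitoneally. She also needs males as positive controls, because females may show no hypersensitivity. The evidence is limited, so she should verify labeling and watch breathing.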